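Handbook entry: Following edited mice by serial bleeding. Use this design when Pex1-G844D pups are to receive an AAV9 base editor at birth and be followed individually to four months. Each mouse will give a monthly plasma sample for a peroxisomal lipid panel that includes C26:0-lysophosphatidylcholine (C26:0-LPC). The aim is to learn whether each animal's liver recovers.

Lipids containing C26:0 respond separately to liver correction. Throughout this period, plasma and liver C26:0-LPC hold at untreated levels, whereas total liver C26:0 ends up near normal. Repeated bleeding for C26:0-LPC will therefore miss a real recovery.

1. Sample age-matched wild types and vehicle-treated mutants on the same schedule, so that every time point has healthy and diseased references.
2. Feed all groups the same chow, because phytanic and pristanic acids come from the diet.
3. Follow those two acids in plasma, because they normalize as corrected liver breaks them down.
4. Collect liver at four months for total C26:0. Plasma total C26:0 drops only slightly and cannot replace it.
5. Measure allele correction and stain for fat in the same liver, to connect the chemistry with editing and tissue condition.
6. Plot C26:0-LPC separately and keep it in the report, since its meaning for long-term health is unsettled.
7. Score rescue from steps 3 to 5. When they show recovery, record the mouse as a liver responder even if its C26:0-LPC matches the vehicle group.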